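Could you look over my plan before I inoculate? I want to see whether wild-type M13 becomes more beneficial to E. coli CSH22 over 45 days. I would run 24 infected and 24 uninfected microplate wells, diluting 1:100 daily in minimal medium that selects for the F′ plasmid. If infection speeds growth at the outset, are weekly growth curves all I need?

Fast growth does not show that M13 is present. Hosts get faster by themselves, and most wells passaged this way can lose the phage despite its early benefit and your plasmid selection.

To keep it, make each transfer from 196 µl medium, 2 µl culture and 2 µl of hundredfold-diluted overnight uninfected ancestor. This brings gene flow and horizontal transmission, so supplement the controls too.

Every week, freeze all wells, spot their filtrates on ancestral lawns and follow blank spots with phage PCR. Interpret growth only alongside those results.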